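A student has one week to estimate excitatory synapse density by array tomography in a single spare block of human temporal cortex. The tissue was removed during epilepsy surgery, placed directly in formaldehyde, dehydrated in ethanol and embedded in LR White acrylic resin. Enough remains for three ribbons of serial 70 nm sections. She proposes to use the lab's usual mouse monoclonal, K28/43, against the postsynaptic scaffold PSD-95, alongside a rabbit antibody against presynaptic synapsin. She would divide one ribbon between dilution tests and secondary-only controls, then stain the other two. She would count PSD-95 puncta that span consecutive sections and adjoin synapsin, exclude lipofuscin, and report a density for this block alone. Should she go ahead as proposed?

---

With one block and one week, what I most need to believe is that the lab's usual antibody will recognize PSD-95 in this particular material. Nobody has stained it yet. If that fails, how would it happen?

A monoclonal could miss the human protein because its single epitope differs between species. But PSD-95 is highly conserved, and going by the limited experimental results available, K28/43 recognizes human as well as rodent protein. I can drop that worry.

Could processing hide the epitope? The postsynaptic density is crowded, and PSD-95 can be hard to stain in thick, aldehyde-fixed tissue. Here, though, 70 nm sectioning exposes the densities at the cut surface. Formaldehyde, ethanol and LR White are the standard preparation for array tomography, with no osmium or epoxy involved, and this clone has worked when tested in such sections. Immediate fixation of surgical tissue also removes postmortem decay as a likely cause of weak signal. This block could still stain poorly, but her dilution tests would show that before she commits the other two ribbons.

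What about convincing spots that aren't synapses? Human cortex contains autofluorescent lipofuscin, which she excludes. Secondary antibody binding to human immunoglobulin would show in her secondary-only controls. Random specks should seldom persist across sections and also adjoin synapsin. Requiring consecutive sections may lose some of the smallest synapses, but that is an ordinary tradeoff in an estimate with a stated counting rule.

Epilepsy and processing shrinkage might make her number differ from that of healthy living cortex. She is reporting only on this block, so neither undermines her claim. Two ribbons should contain plenty of synapses for that purpose, and a pilot followed by one staining round fits within the week.

I can't make the case for failure nearly as strong as the case for success, and I am fairly confident she will get a usable estimate. She should go ahead as proposed.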